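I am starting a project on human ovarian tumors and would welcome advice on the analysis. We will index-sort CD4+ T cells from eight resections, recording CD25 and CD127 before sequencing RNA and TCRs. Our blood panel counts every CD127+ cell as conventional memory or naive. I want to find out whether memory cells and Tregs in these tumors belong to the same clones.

Retaining CD127 does not guarantee that a tumor T cell is conventional. In breast tumors, CD25+CD127+ cells can resemble activated Tregs and share many of their clones, so labeling them memory cells can inflate overlap between lineages.

That evidence is limited and needs verifying in ovarian tissue. Keep CD25-negative, CD25+CD127-low and CD25+CD127+ cells apart, and compare FOXP3, CCR8, LAYN and CTLA4 within each resection. Report all three pairwise overlaps per patient. If the double-positive cells carry the Treg program, describe their matches with Tregs as sharing between Treg-like populations.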